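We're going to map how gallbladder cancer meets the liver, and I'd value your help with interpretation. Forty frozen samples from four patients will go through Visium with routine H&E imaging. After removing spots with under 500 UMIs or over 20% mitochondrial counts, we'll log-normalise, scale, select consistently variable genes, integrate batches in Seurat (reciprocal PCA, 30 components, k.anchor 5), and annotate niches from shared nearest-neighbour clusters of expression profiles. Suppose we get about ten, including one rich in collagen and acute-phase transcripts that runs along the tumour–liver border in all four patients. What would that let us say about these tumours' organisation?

Could integration or clustering have manufactured this niche? Neither step sees spot coordinates, so neither has a reason to draw a band along the histological border in four patients. Reciprocal PCA with k.anchor 5 is also a fairly conservative correction. Other settings might split or merge clusters, so ten is a descriptive number, but they would be unlikely to erase the underlying expression pattern.

You can therefore say that these four tumours are organised into transcriptionally distinct regions and share a fibrotic, inflamed interface with the liver, most plausibly collagen-producing stroma alongside hepatocytes mounting an acute-phase response.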